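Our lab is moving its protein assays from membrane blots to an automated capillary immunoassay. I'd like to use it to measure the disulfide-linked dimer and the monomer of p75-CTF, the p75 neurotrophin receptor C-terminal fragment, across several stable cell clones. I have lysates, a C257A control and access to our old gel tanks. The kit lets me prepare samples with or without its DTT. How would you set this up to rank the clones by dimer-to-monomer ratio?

Most people would first leave out the DTT, and if that gives clean peaks, you should stay with it. The catch is that on conventional Western blots of cell lysates, p75-CTF without reductant can smear heavily and show little monomer. A small monomer signal then need not mean little monomer in the cells, which makes it a poor denominator for ranking clones.

On those blots, 1% β-mercaptoethanol appears to get rid of the smear while retaining the Cys257-linked dimer. It isn't established that this transfers to a capillary kit's buffer and heating, or to DTT. If you see broad, unresolved signal, try it on a gel first:

1. Take two equal aliquots of a lysate that contains dimer. Overnight γ-secretase inhibition makes the dimer accumulate if you need more.
2. Prepare one in SDS buffer with no reductant and the other with β-mercaptoethanol at 1% after mixing. Leave the DTT out of both, and give them the same heating.
3. Run them on one gel with space between them, as reductant spreads into nearby lanes.
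4. Find the dimer near 50 kDa. Your C257A control will lack it. You are looking for less smear at 1% with no drop in that band.
5. If that works, confirm that your instrument accepts β-mercaptoethanol and repeat the pair in separate capillaries. Use C257A again to assign the dimer peak, and look for the same improvement.
6. Prepare every clone identically, and state the final reductant concentration with your results.

A good result means that the condition is usable. Some dimer may still have been broken, so use the ratios to rank clones without quoting them as cellular proportions.

If 1% passes in the capillaries, screen the clones there. If it passes only on the gel, do the ranking by Western blot.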